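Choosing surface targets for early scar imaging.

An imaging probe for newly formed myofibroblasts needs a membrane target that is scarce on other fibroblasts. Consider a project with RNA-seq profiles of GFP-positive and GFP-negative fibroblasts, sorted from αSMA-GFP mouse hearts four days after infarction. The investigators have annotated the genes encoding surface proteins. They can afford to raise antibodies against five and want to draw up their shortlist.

The usual approach ranks genes by enrichment in the GFP-positive fraction, which wrongly assumes that the other fraction lacks myofibroblasts. At day 4, green cells are mostly authentic, yet roughly four fifths of αSMA-containing cells remain unlabelled. If myofibroblasts make up nearly half the comparator, a perfectly specific target appears only about twofold enriched. Top-ranked genes may instead mark an unrepresentative green subset.

Validate the comparator before ranking. Co-stain matched day-4 fibroblasts for GFP and αSMA, with background controls, and calculate its contamination as p(1 − s)/(1 − ps/v). Here p is the proportion containing αSMA, s is the proportion of those that are green, and v is the proportion of green cells containing αSMA. This local check matters because the timing evidence is limited.

Unless s and v exceed roughly 90% and contamination is below 10%, rebuild the profiles from fixed, antibody-sorted cells, keeping green cells out of the negatives. Verify RNA quality, αSMA protein and Acta2 RNA, and then rank. A validated day-10 sort is an alternative only if later targets would serve.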